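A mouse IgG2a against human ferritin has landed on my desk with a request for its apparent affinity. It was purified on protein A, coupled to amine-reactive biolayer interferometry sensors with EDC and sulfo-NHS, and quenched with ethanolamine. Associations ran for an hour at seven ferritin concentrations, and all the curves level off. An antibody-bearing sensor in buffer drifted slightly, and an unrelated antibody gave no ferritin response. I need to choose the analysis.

I should subtract the buffer reference and fit the plateaus as usual.

Hour-long associations would make me hesitate if protein A or an Fc receptor were holding the antibody on the sensor. Some antibodies let go of those partners faster after binding antigen, which a buffer reference cannot register. Loss can then offset binding and imitate equilibrium, and I would need an extended high-concentration run or a covalent comparison.

Here, though, protein A was used only for purification. The antibody is attached through amide bonds, so there is no capture interaction for ferritin to loosen. This is already the format I would move to if I found such release.

I will align the baselines, subtract the reference, average the end of each association, and fit Req = Rmax·C/(KD + C), where Req is the plateau response, Rmax the saturating response, and C the ferritin concentration. After checking the residuals and that the concentrations bracket the fitted KD, I will report it as apparent, since ferritin is multivalent.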